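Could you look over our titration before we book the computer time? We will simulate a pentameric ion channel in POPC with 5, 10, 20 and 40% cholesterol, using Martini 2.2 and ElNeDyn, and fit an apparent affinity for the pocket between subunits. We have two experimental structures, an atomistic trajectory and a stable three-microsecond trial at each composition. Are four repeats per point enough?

Use those trials to inspect the pocket first. ElNeDyn preserves the fold while leaving side chains able to turn. If one turns out of the core at every concentration, you can obtain a smooth, reproducible binding curve for a misshapen pocket, however many repeats you buy.

Convert an experimental structure to beads. In all five subunits, plot the distance from the tip of each bulky pocket residue to a backbone bead in the core, and look for lasting departures toward lipid. Treat these as artificial only where your structures and atomistic trajectory consistently point inward.

Give just those residues a harmonic distance restraint centred on the mapped value. Begin with k ≈ RT/σ², where σ is the atomistic standard deviation of the distance, and adjust it to recover the orientation without regard to the fitted affinity. Start them facing inward and retain identical restraints in every subunit and composition until production ends.

Report occupancies both ways, since a flip might block cholesterol or offer it extra contacts. Evidence for this problem is narrow, and your channel may need no correction. Choose the number of repeats afterwards.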